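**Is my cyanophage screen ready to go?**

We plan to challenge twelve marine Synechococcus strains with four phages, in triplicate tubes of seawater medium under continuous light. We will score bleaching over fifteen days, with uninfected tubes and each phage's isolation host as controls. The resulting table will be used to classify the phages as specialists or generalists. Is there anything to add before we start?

**Best answer**

Your labels depend on counting failures, all obtained in a single kind of assay. Whenever that is so, you can't tell a failure of the organism from a failure of the assay to show its effect. Triplicates share the same blind spots, and a control chosen for its sensitivity may pass either way.

In your case, a tube that stays coloured could turn a generalist into an apparent specialist. That is a real risk with viruses of the alga Ostreococcus, which can clear strains in soft agarose that they don't visibly lyse in liquid. The opposite is occasional, and the cause is unknown. I can't promise that your phages behave alike, but a paired test should tell you.

Keep the tubes, and add a lawn of every strain from the same starter, using an agarose recipe that it tolerates. Spot the same lysates in duplicate and match light and temperature. Follow up disagreements with serial dilutions, looking for discrete plaques. Then give host range by format. If a strain won't form a lawn, vary the dose in tubes and limit that conclusion to liquid.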